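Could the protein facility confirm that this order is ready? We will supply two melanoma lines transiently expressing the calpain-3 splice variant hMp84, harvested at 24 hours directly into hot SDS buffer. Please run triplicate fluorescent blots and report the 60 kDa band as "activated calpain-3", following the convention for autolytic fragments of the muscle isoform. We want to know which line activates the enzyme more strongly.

Breakdown during extraction is the usual concern with calpain-3, but your direct denaturing lysis takes care of that.

Our question is about the label, which credits a cleavage product to the enzyme that it came from. Proteases are also substrates, and a fragment carries no obvious sign of what cut it. An assignment made for one isoform in one tissue needs testing again elsewhere.

In your order, any cutting by the melanoma cells' own enzymes would be counted as hMp84 activation. You would overestimate activation, and might rank the lines by their other proteases.

In fact, active-site mutant hMp84 gives a fragment pattern much like the wild type's in melanoma cells, including the band near 60 kDa, and both retain substantial full-length protein. Other proteases are the probable explanation, though that remains an inference. Essentially only the wild type causes cell loss, so the band does not track that effect either.

Please add mutant and empty-vector samples for each line, harvested with the wild type, and submit floating and attached cells separately. We will report fragment signal divided by fragment plus full-length signal. Only a drop in that fraction in the mutant indicates cleavage that depends on hMp84 activity, and it may be small or absent. To compare activation, add a substrate cleavage measurement. Meanwhile, we will label the band simply "60 kDa fragment".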